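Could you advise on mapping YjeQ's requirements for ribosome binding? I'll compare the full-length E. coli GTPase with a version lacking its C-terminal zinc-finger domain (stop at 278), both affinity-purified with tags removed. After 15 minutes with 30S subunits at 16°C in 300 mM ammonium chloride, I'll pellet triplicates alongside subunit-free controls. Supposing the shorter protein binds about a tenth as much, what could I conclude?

The measured quantity is YjeQ that travels into the pellet with 30S subunits. At expression, a stop at 278 removes the zinc finger and the C-terminal helix beyond it, leaving the OB-fold and GTPase domains. Tag removal eliminates tag-mediated sticking.

During incubation, the shorter protein could remain free, bind or unfold. Explaining a tenfold loss by unfolding would require roughly 90% of it to be incompetent, if binding scales with active protein. That is unlikely when a terminal domain is removed, the remainder purifies in soluble form and incubation lasts only 15 minutes at 16°C. Large aggregates would also appear in the subunit-free pellet. Gel filtration or circular dichroism would provide further reassurance.

During centrifugation, bound protein pellets, while free or dissociating protein stays behind. The 300 mM ammonium chloride suppresses nonspecific RNA binding but also weakens marginal complexes. This could enlarge the difference, although both proteins face the same challenge, so it still reflects less stable association. At quantification, the subunit-free control accounts for trapped supernatant and tube binding, and normalising to a ribosomal protein accounts for pellet recovery. The truncation's smaller mass would lower staining by only about a fifth.

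With equal molar inputs and matched nucleotide conditions, the result would show that the C-terminal region containing the zinc finger is important for stable 30S binding under these conditions. It would not establish a tenfold change in dissociation constant or a direct ribosomal contact. Deleting only the terminal helix would separate its contribution from the finger's.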